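Crushing a kidney stone is meant to free its microbes for culture. Brief hand grinding can nevertheless give a false negative, probably because the few survivors stay locked in coarse fragments. Beating the stone to a slurry improves recovery.

In magnetic resonance, a dissolved radical is used to amplify signals from fungal walls. Soaking can achieve nothing, however long it lasts, whereas grinding in the solution works, probably by bringing the radical close to tightly packed polymers. Both methods seem to report only on material that is exposed.

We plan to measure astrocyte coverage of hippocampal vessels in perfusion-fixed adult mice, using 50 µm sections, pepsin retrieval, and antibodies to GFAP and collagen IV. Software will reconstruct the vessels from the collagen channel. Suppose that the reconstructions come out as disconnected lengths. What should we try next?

The outline depends on a probe reaching a layer under a sheath of varying density. Such measurements tend to fail where the sheath is densest, so the losses are not random. Astrocyte processes may shelter collagen as stone shelters microbes, and longer incubation might prove as futile as soaking the fungus. Analysing the surviving lengths would then underestimate coverage.

In perfusion-fixed adult rats, including healthy ones, the segments richest in GFAP often lack collagen IV staining even after pepsin. Poor access is only a possible cause, and the same loss in mice is a suspicion to test.

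Grinding has no counterpart when anatomy must survive, and lowering the threshold cannot restore long unstained stretches. Instead, label the vessels independently with a cold-perfused fluorescent dextran–acrylamide cast. On limited mouse evidence, it marks nearly all vessels and preserves GFAP, whereas tomato lectin can miss about two-fifths of vessel area and fluorescent gelatin can reduce GFAP-positive area. Confirm continuity, and check GFAP against conventionally fixed tissue. Then compare the collagen-negative fractions of GFAP-rich and GFAP-poor segments at matched depth and calibre, and calculate coverage from the cast.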